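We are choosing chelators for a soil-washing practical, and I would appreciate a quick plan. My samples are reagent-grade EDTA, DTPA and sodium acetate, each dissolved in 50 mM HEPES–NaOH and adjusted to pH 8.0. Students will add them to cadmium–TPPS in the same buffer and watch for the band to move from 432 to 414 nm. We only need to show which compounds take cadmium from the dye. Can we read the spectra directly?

Your samples are small molecules in buffer with no protein, so you can read the spectra directly. Released TPPS can be masked when a protein binds it and shifts its absorbance toward the cadmium band, which is why protein samples call for 0.1% SDS. That cause is absent here, and plain buffer should serve.

Prepare final concentrations of 2 µM TPPS and 6 µM cadmium sulfate in your HEPES, and allow the 432 nm band to form. Add each compound at the same concentration, in excess over the cadmium, and give the blank an equal volume of buffer. Scan from 400 to 450 nm, repeating until the spectrum settles. A cuvette of cadmium-free dye will show students what full release looks like.

A rise at 414 nm with a fall at 432 nm means that the compound has removed cadmium. EDTA serves as the positive control. An unchanged spectrum means that the compound did not compete detectably at that concentration and within that time, although it may bind weakly. Collect all solutions as cadmium waste.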